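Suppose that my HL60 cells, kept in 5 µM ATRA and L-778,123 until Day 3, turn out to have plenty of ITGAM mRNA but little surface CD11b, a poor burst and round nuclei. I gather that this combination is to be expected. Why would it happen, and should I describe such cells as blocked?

Continuous L-778,123 does hold down those three features while granulocytic transcripts climb. The nuclei stay round because it disrupts a first-day remodeling step separable from differentiation. The rest is unsettled: faulty trafficking might limit surface CD11b and dampened Ras signalling might weaken the burst, or maturation may pause reversibly after transcription.

Measure ITGB2 and JAML alongside ITGAM. Also remove both compounds at 24 hours and compare with an identical ATRA-only pulse on Day 3. Markers and burst then develop, without lobulation. Report transcription, recovery and nuclear shape individually instead of writing "blocked".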